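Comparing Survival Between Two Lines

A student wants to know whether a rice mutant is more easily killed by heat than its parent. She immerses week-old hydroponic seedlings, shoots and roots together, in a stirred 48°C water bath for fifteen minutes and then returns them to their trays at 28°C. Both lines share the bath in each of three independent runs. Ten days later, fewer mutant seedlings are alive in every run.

Survival can reflect water retention when seedlings spend days in hot, unsaturated air, where shoots may dry out despite submerged roots. Such assays need a comparison at two humidities. Here the shoots were underwater throughout a brief treatment, so they could not lose water by transpiration during heating, and a second humidity is unnecessary. Analyze the counts as usual. Calculate the surviving fraction for each line in each run, and estimate the difference with run as a block. A reliable deficit means that the mutant is more sensitive to this heat shock.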